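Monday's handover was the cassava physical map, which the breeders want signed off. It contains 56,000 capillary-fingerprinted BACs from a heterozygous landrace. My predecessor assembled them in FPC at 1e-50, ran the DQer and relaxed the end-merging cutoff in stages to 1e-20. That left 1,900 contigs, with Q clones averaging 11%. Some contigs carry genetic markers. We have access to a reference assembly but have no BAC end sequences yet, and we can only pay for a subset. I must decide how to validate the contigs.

My first thought was to examine the 1e-20 merges, since the DQer had already handled the questionable clones. But what did it actually do? It reassembled contigs at stricter cutoffs, and anything held together by enough shared bands stayed as it was. That includes unrelated regions fused at 1e-50, possibly through duplications. A merge audit would never lead me to those joins, and I should expect most to survive 1e-60. I need to take the remaining Q clones seriously.

First, I'll compute Q clones / all clones for every final contig and work down from the highest. Twice our average is 22%, close to the rough guide of 20%. A tiny contig with one Q doesn't interest me.

Next, I'll add contigs with markers from more than one linkage group. Any that are also Q-rich go at the very top. Part of the budget stays aside for a random low-Q set and a few late merges.

Then I'll have clones end-sequenced along the length of each candidate, mask repeats and align the reads. A clone counts only if its ends place unambiguously, are oriented consistently and lie within about twice our mean insert length.

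To declare a chimera, I want at least two clones on one chromosome and at least two on another. That misses fusions within a chromosome, so I'll look for widely separated clusters as well. One dissenting clone means removing it or correcting its marker, with the contig kept. Apparent duplications that align to the same interval are probably just the two haplotypes.

For confirmed chimeras, I'll attempt a stricter rebuild, divide the stubborn ones by hand where the anchors switch, and check that every piece has a single location.

Finally, the 20% figure has slender support, and not every lab sees this pattern. It only sets my order of inspection. If the random set turns up chimeras about as often as the Q-rich set, I'll broaden the search before signing anything.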